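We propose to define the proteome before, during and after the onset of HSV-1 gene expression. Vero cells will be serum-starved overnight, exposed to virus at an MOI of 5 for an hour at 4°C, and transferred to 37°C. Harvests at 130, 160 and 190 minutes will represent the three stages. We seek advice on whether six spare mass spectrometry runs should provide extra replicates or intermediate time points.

Both allocations assume that samples of equal age are uniform in stage. When a process has internal delays that differ among individuals, a common beginning cannot ensure this. Resolution is then limited by the mixture within each sample, however often or accurately it is measured.

Here the harvests cover one hour, whereas expression starts over about three. The "before" sample will already contain expressing cells, and the "after" sample will contain silent ones. Differences between stages will shrink, and transient changes may be missed. This spread largely persists even with synchronized nuclear entry, so much of it probably arises within the nucleus.

I recommend revising the infection before allocating the runs. Controlling entry will not align expression, but shifting cold-bound cells rapidly to 39°C narrows onset while scarcely moving its median. An MOI of about 20 adds a smaller benefit, bringing first and median onset closer together. Drop the starvation, which adds no detectable synchrony under those conditions. As the evidence mostly involves a heat-responsive reporter, measure onset for a native viral protein, and place the outer harvests beyond the remaining spread. Then give the spare runs first to time-matched mocks at 39°C, so that heat responses aren't attributed to infection.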